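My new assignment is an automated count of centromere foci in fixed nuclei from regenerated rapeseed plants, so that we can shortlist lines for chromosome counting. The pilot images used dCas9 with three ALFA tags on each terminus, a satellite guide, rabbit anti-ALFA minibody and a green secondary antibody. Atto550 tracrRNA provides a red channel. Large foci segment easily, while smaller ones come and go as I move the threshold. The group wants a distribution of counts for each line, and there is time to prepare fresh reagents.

First I should switch to dCas9 with six ALFA tags on each terminus. With minibody and secondary, signal scales nearly with copy number from three to twelve, so I expect about twice our present brightness. Simply lowering the threshold would admit noise, while raising it would make dim centromeres look like missing chromosomes.

Short spacers would not measurably brighten the old protein. Twelve tags per terminus would also be a mistake, because weaker foci and higher background both hurt segmentation.

That expectation rests on narrow evidence from an abundant plant repeat, so I will check it here. I will stain with both proteins at matched concentrations and measure 25 to 50 nuclei each, taking background inside the nucleus but outside the foci.

Relative signal = (green foci − green background) / (red foci − red background).

Poor DNA binding can hide in that ratio, so I also need absolute intensities. Only then will I set the threshold, using no-guide slides and a plant of known chromosome number. Touching centromeres can still merge, so the counts remain a screen.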